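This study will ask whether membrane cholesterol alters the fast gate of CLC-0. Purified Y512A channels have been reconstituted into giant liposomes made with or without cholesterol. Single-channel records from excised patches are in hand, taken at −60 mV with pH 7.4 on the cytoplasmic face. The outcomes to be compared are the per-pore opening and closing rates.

Slow-gate closures will be excluded before either rate is calculated. In cell membranes, Y512A inactivates frequently at this voltage and pH, sometimes for under 200 ms. Such events overlap fast closures and escape visual editing, so extra inactivation in one lipid mixture would be misread as slower opening.

Records will be filtered at 100 Hz and idealized to three levels. For each mixture, we will estimate τ₀ from the initial linear segment of the semilogarithmic cumulative zero-current dwell plot. Zero-current events exceeding 5τ₀ will contribute neither time nor transitions. The customary threshold of about 50 ms is a convention that may not suit liposomes, so we will report results across 4τ₀ to 10τ₀, together with the fraction of time removed.

Retained level times T and step counts N will give the opening rate, (N₀₁ + N₁₂)/(2T₀ + T₁), and closing rate, (N₂₁ + N₁₀)/(2T₂ + T₁). An opening rate clearly below N₁₂/T₁ will prompt a fit with explicit inactivated states. Confirmatory experiments will use C212S, which should need far less editing.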